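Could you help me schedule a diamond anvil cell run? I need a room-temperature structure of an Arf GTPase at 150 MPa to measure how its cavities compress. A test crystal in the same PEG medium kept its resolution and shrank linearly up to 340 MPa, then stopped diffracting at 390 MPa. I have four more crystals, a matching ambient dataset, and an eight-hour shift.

Compress a fresh crystal directly to 150 MPa in your normal steps, and collect as soon as the pressure and unit cell are stable. An overnight pause at lower pressure is worth trying when the target lies beyond a transition that destroys diffraction. Your target is less than halfway through the range where the test crystal behaved smoothly, so you will never cross that point. Use the remaining hours for a replicate, then calculate cavity volumes with identical settings for the pressurized and ambient models.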